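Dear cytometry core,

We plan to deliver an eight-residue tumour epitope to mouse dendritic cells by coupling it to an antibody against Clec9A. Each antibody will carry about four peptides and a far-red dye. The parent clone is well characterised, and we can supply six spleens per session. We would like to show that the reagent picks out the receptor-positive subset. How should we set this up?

Dear colleagues,

Your clone's record was earned without peptides attached. Anything joined to a protein can mask its contacts or supply new ones, so behaviour belongs to the whole construct. Enzymologists meet this when a mutant kinase works with one purification tag and is nearly dead with another, possibly because the tags affect its stability or pairing.

Your attachment is the epitope. If it sticks to cells, antigen will reach subsets lacking Clec9A, and you could credit the receptor with responses that began elsewhere.

A minimal ovalbumin epitope on anti-DEC205 does bind dendritic cells independently, even on ice, and receptor blockade removes only part of the staining. Yours may not, so please test it. Bring the peptide-free antibody, your conjugate and a similarly loaded isotype conjugate. We will titrate from 0.3 to 120 nM on both subsets and choose a subsaturating dose. Fifteen minutes before staining, we will add 100 µg/ml unlabelled antibody, 15 µM free peptide, or both.

If the epitope binds, free peptide should largely clear the isotype signal while only reducing the targeted one. In that case, rebuild with a longer peptide or, preferably, genetically fused antigen, and we will check that receptor blockade abolishes staining.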